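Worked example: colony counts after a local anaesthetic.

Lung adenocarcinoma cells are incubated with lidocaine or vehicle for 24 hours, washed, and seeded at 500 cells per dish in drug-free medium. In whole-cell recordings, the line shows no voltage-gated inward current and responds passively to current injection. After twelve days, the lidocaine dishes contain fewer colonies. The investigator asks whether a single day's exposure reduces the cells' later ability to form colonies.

Most people would calculate a surviving fraction from these counts, and here that is the right analysis.

Treating and then washing becomes misleading when the cells are electrically excitable. Such cells may adapt to a day of silence and overshoot on release, so that a blocker ends up acting as a stimulus. Testing their need for firing requires block throughout the assay. This line, however, responds passively to injected current. It has no firing to silence, and no rebound is expected. The design also matches the question, which concerns the aftermath of a brief exposure.

Count colonies containing at least 50 cells. For each condition, calculate plating efficiency as colonies divided by cells seeded. Divide the treated efficiency by the vehicle efficiency to obtain the surviving fraction. Repeat with at least three independent cultures, and calculate a confidence interval across those repeats.

A fraction reliably below one shows that the exposure reduced later colony formation. Report it that way. Identifying the responsible target is a separate task, since lidocaine affects several cellular processes.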